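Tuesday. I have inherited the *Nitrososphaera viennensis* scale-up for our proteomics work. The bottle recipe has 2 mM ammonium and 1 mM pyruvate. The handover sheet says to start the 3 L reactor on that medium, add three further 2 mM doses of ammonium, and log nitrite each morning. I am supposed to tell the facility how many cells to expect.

Those doses bring ammonium to 8 mM, so I need half that, 4 mM, as total pyruvate. Fixing CO2 does not spare the cells this requirement, because pyruvate gets spent mopping up their peroxide. On the bottle dose, they could stop dividing yet keep producing nitrite, and my log would look healthy while I promised cells I did not have. One to two is only a working ratio, so I will count through the final doses and give the facility a number based on those counts.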